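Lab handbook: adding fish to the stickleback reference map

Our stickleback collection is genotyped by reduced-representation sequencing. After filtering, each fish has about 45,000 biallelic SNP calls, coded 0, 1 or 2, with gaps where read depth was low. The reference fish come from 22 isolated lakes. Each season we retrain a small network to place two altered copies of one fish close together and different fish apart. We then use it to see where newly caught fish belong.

1. Draw independent flipping and masking rates, uniform from 0 to 0.99, for each copy in each batch. These need not resemble sequencing error rates.
2. Flip calls at the first rate, making homozygotes heterozygous and heterozygotes either homozygote with equal chance. This step matters most. Imitating read dropout alone can leave roughly four times the classification error, however much you hide, possibly because the surviving calls fingerprint each fish.
3. Mask at the second rate, then one-hot encode four states, so that gaps have their own code.
4. Use two convolutional and three dense layers, ending in a three-dimensional unit vector, so that results fit an equal-area map.
5. To separate fish, take anchor a, its partner copy p and another fish n. Subtract (a+p+2n)/4 from each and divide by the largest resulting length. Minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]), summing over the other fish.
6. Cross both rate ceilings at 0, 0.5 and 0.99 over several seeds, assigning held-out fish by their three nearest references. This check matters because the supporting evidence is narrow.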